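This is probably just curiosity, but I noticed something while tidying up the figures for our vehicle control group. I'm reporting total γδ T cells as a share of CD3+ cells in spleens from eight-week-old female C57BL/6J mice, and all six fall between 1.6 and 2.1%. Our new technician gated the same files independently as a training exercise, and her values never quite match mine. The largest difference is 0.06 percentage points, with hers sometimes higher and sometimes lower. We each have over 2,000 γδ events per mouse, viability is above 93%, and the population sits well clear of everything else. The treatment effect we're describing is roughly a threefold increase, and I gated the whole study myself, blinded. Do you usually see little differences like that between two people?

Yes, that's entirely normal, and your agreement is very good. No two people draw their lymphocyte, singlet and CD3 gates in exactly the same place, so a few borderline events always change sides.

Your largest gap is only 3 to 4% of the measured value, well below the spread between mice and negligible beside a threefold increase. Because her values fall on both sides of yours, there's also no sign that either of you gates more generously.

Keep your own blinded values and finish the figures as planned. You can tell your technician she did a good job.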